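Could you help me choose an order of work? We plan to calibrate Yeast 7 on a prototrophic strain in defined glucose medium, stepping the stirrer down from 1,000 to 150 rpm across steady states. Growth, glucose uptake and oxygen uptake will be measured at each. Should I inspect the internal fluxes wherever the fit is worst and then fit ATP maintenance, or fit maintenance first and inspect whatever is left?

People often fret about unmeasured carbon from supplements, but a prototroph on defined glucose medium needs none that would matter.

My attention goes to the fact that your series crosses from one limitation into another, while you would be fitting one number to all of it. A maximizing algorithm works around a new shortage by any path the network permits, whether or not cells possess it. The resulting error belongs to one regime, and a global parameter merely spreads it over the others.

As stirring slows, oxygen becomes the shortage. Yeast 7 then overpredicts growth by using a loop through an unsupported mitochondrial aspartate transporter, probably gaining energy without respiring. Fit maintenance first and you would push it too high, spoiling good aerated predictions and blurring the pattern that reveals the fault.

So inspect first, and begin with the known culprit. Even with both uptakes constrained, you need to set r_1117 to bounds of (0, 0) at every stirrer speed. Compare the growth residuals before and after, plotted against the glucose-to-oxygen uptake ratio. The high end should come down while the low end barely moves.

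Should the high end still overshoot, run parsimonious FBA on the worst case, holding growth at its optimum. Look for internal fluxes far above substrate uptake, check those reactions against their proteins' documented functions, and close unsupported ones individually, rerunning the whole series each time. Fit maintenance last.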